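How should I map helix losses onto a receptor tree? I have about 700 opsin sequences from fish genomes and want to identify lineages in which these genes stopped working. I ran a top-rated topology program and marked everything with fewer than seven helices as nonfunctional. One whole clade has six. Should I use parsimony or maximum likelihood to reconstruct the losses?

Verify the counts before choosing either. Close relatives can share a feature that makes a program miss the same helix, and that error will look just like an inherited loss on your tree.

A top rating comes from diverse proteins with redundancy removed. Within one family, accuracy can be tens of percentage points lower, and neither homolog profiles nor a well-known fold protects you.

Confirm that your entries are opsins and remove any signal peptides. Then put well-characterized members of each large subfamily through several different predictors, using your exact workflow. Take your final counts from curated annotation or an accuracy-weighted consensus constrained by experimental topology. Transfer that topology only when a homolog exceeds 40% identity and 80% of the query's length, with all helices aligned. Finally, inspect the six-helix clade to see whether the supposedly missing segment is still in the alignment.

I cannot name a safest program. Different groups get conflicting rankings even among GPCRs, so check whether yours has this problem on known opsins before reconstructing any losses.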